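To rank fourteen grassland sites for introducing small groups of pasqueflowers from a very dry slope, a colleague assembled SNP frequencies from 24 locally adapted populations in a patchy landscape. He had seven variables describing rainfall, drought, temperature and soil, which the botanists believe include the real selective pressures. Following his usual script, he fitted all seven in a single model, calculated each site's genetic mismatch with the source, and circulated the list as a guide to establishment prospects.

The list needs recalculating with one latent factor mixed model for each standardized variable. Rainfall, drought and temperature covary, so a joint fit to 24 populations apportions their effects noisily and may predict establishment worse than Euclidean distance. Separate fits repeat shared signal, but generally sacrifice less when the drivers are present. He should combine the seven coefficient vectors into an L-by-7 matrix B, for L SNPs, and prefer sites whose differences d from the source minimize dᵀBᵀBd/L. The benefit is known only from simulation, so he should report how rankings shift when each population is withheld.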